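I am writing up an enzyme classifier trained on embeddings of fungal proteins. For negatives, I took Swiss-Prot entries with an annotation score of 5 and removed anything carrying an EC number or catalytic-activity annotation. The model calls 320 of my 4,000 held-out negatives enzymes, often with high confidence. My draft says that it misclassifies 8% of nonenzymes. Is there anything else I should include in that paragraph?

So far, you have shown 8% positive calls among proteins lacking enzyme annotation. That may overstate the error on nonenzymes, since your filter misses catalysis recorded in other fields. Allow for roughly one negative in ten having such evidence. That estimate has a narrow basis and may not fit your fungi, so measure it yourself.

Download the latest records for all 4,000 and put the predictions aside. Use names, families, qualifiers and cautions to catch pseudoenzymes, inhibitors and noncatalytic subunits first. Call a protein an enzyme if it has an explicit EC, reaction or catalytic Gene Ontology annotation, and a likely enzyme if the evidence is only suggestive. Call it a nonenzyme only if it has a recognized noncatalytic role and nothing indicating catalysis. Leave the rest uncertain, and spot-check every grade.

Next, show the count, mean probability and fraction flagged per grade. If your 320 calls fall disproportionately in the enzyme grades, labels probably contribute, which confidence alone cannot tell you. Publish the nonenzyme rate beside the 8%, both including and excluding uncertain entries.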